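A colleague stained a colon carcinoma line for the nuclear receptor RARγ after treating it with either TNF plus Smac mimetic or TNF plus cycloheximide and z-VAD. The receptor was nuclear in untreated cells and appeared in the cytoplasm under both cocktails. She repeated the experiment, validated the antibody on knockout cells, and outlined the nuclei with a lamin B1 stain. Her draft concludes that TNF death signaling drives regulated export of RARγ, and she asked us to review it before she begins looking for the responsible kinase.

The images show that RARγ moves, but a dying cell can release nuclear proteins nonspecifically, and that could explain the entire shift under either cocktail. Replicates and a clean antibody cannot tell the difference. Neither can a death inhibitor, which might also prevent general leakage.

She chiefly needs to image a second soluble nuclear protein under every treatment. The paralog RARα has a similar size and resting location, whereas lamin B1 can stay behind in a leaky nucleus. The distinction matters for these cocktails: TNF plus Smac mimetic releases RARγ and leaves RARα nuclear, while TNF plus cycloheximide and z-VAD releases both. That picture rests largely on representative images from different cell types, so she should check it in her own line.

She should match labeling and timing for both receptors, including times before rupture. For each, she should subtract background and calculate C/(C+N), where C and N are the integrated cytoplasmic and nuclear intensities. Changes should exceed the variation among untreated replicates and be confirmed by fractionating the endogenous proteins.

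Each cocktail then gets its own conclusion. Where only RARγ moves, release is selective relative to RARα. Where both move, it is not specific to RARγ, although calling it leakage would require a direct test with an inert nuclear reporter. If RARα might share the regulation, she should use an unrelated soluble nuclear protein. For now, the draft should say that specificity is untested.

For a selective cocktail, she should test each ingredient alone and follow with inhibitors and genetics. Smac mimetic can release RARγ by itself, which points toward cIAP inhibition even though TNF is the shared ingredient.

Finally, she should test function by depleting RARγ under each cocktail and rescuing with a cytoplasm-restricted mutant. Even protein that escapes nonspecifically may contribute to death.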